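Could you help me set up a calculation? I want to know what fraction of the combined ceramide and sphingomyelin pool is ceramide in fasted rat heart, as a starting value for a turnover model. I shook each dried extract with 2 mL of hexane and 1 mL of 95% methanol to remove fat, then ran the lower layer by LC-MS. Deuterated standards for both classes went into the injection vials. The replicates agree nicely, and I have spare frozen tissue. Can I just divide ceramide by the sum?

Ceramides and sphingomyelin do not survive that cleanup equally. Sphingomyelin stays in methanol, whereas 5% water cuts the ceramide signal by more than half relative to anhydrous methanol. Standards added at injection miss this loss, so your fraction would be too low however well the replicates agree.

1. Extract about 3 mg of the spare heart, adding both standards beforehand.
2. Partition the dried extract once with 2 mL of hexane and 1 mL of methanol containing an accurately measured 2% water. That removes most fat and costs only about a quarter of the ceramide signal.
3. Dry the lower layer, reconstitute it, and quantify each class against its own standard.
4. Calculate ceramide/(ceramide + sphingomyelin) from those corrected molar amounts.

Do not rescue the old numbers with a fixed multiplier. These losses are approximate, may differ in heart, and are not absolute recoveries. Instead, analyze both layers of a pooled extract and calculate methanol amount/(methanol amount + hexane amount), correcting for dilution and response. Check that labeled and native ceramides give matching shares.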